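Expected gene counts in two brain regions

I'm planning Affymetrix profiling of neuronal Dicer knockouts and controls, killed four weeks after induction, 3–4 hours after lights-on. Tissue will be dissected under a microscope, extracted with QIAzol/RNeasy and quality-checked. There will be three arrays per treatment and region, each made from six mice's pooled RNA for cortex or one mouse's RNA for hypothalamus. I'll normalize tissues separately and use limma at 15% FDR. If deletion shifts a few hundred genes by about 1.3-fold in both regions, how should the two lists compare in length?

I start with the size of the signal: 1.3-fold is about 0.38 on a log2 scale, so with three arrays per group, detection depends heavily on replicate scatter.

Could handling act differently on the two tissues? Time under the microscope allows warming and RNA decay, QIAzol must clear brain lipids, and the columns can lose some RNA from small samples. But a hypothalamus ordinarily yields ample RNA, and quality checks should reveal damage large enough to matter. Fixed collection time limits circadian variation. Dissection also determines which nuclei enter each hypothalamic sample, which probably adds some scatter, but I don't expect the chemistry to decide the comparison.

Pooling does more than supply RNA, though. Assuming independent pools, each cortical array averages six animals, cutting biological variance about sixfold, while each hypothalamic array carries one animal's full variation. If I take rough log2 standard deviations of 0.20 between mice and 0.10 for technical noise, the scatter is 0.13 for cortex and 0.22 for hypothalamus. The same shift then gives t statistics near 3.6 and 2.1. With a few hundred changed genes among roughly 20,000, a 15% FDR might require a moderated t of around 4. A substantial share of cortical genes would pass, but very few hypothalamic ones would. The gap would close only if technical noise dominated, which I wouldn't expect for dissected brain. Neither separate normalization nor limma restores the missing precision.

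I therefore expect a much longer cortical list, roughly a hundred genes against a handful or none under these assumptions, despite identical biological effects. I wouldn't read that as a cortex-specific response. I would pool both regions equally or add hypothalamic replicates, and compare fold changes directly through a region-by-treatment interaction that allows unequal variances.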